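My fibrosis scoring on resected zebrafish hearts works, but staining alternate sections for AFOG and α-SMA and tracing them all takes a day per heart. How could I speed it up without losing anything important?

The biggest savings will come from dropping routine α-SMA, scoring fewer sections and letting software measure the stain, so that you only outline the wound. That could plausibly bring hands-on time down to an hour or two per heart.

1. Use your existing data to decide how few sections you need. Recalculate six to ten hearts from every second, third and fourth scored section, and keep the sparsest sampling that preserves their ranking and stays within about 10% of the full result. Five or six per heart is a reasonable target.
2. Space those sections evenly through the whole wound from a random start. Choosing only the largest scar favours short, wide wounds and loses the volume estimate.
3. Stain in batches with groups mixed and a reference section in each run, since AFOG colour drifts. Put several levels on each slide and bank the spares.
4. Use a slide scanner or automated tiling at fixed settings. A 10× objective is usually enough for areas.
5. Train a QuPath pixel classifier on collagen, fibrin, muscle and background, using examples from several batches. Draw a rough wound region that excludes valves and bulbus, then run everything as a batch.
6. Review the overlays blind and correct only clear failures. Fibrin against muscle is the likeliest confusion. Before switching, compare with your manual scores, checking both small and large scars for bias.

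AFOG alone tells you how much scar remains. Retain separate collagen and fibrin values, because their balance shows how the wound is maturing.

α-SMA adds little because fibroblasts in resected zebrafish hearts can activate without it, and interstitial positive cells need not be fibroblasts. If activation matters, probe a few banked sections for postnb with tcf21. If the α-SMA cells themselves interest you, keep three wound sections, threshold against your negative control and exclude vessels. Report their identity as undetermined unless you co-label with a fibroblast marker, especially beyond the first week, when it is less certain.

Should the classifier struggle, count points on a grid in Fiji. Around 200 hits on the wound per heart gives a good volume estimate without tracing.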